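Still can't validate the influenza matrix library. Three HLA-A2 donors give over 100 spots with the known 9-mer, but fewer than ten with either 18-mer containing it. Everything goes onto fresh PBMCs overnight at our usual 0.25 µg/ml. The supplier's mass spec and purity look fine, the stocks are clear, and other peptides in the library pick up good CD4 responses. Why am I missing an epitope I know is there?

Most likely the 18-mers are too dilute. The 9-mer loads HLA-A2 directly, whereas 18-mers need inefficient processing first, and the same mass supplies only half as many molecules. Good CD4 responses don't test that step, and CD8 cells can need around 3 µg/ml of each 18-mer, roughly ten times the CD4 dose.

Titrate each 18-mer alone at 0.25, 1, 3 and 10 µg/ml beside the 9-mer, with DMSO matched and below 0.5%. If responses appear, confirm them by CD8 depletion and use the lowest dose on the plateau for CD8 wells. Keep CD4 screening at your usual dose unless you've titrated it too, as those counts may fall with more peptide.

If the CD8 responses stay weak, the flanking residues probably hinder processing, especially if the epitope is buried in both. Try a peptide ending at the epitope's C terminus, or pulsed autologous dendritic cells. For routine CD8 screening, fall back on 15-mers overlapping by 11 at 1 to 2 µg/ml, plus known optimal epitopes.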